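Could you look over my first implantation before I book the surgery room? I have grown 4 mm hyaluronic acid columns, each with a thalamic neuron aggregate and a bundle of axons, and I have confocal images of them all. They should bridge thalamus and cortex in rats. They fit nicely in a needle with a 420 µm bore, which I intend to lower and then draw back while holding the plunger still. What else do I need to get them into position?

Add a breakaway cover, because your plan protects only the release. On the way down, brain can push into that bore and squash the graft against the plunger.

Close some barely wider tubing with a bag sealer, leaving 0.5 mm of seal, and cut through that seal three times, parallel to the tube. Practise in gel until it survives entry yet tears easily. Fit a sterile one, descend fully, lock the needle, and tug the cover up before withdrawing as planned. Evidence is sparse, so compare a few immediately fixed implants with your images.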